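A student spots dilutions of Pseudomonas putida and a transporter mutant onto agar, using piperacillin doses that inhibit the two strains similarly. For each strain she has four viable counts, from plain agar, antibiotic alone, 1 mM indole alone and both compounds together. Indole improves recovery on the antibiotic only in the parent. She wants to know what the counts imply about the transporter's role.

Let N(a,i) be the count at antibiotic dose a and indole dose i. Dividing by N(0,i) accounts for indole's own effect on viability. Comparing with indole-free survival then gives protection:

P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)].

Her counts determine only P(1). Mutations can slide this curve either way, so P(1) = 0 does not imply zero everywhere. Since shifts are known only qualitatively, she must measure both curves, adding separately enclosed plates at 0.1, 0.25 and 0.5 mM, then 0.05 and, if tolerated, 2 mM. Only a flat curve, rescued by complementation, supports a requirement within that range.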